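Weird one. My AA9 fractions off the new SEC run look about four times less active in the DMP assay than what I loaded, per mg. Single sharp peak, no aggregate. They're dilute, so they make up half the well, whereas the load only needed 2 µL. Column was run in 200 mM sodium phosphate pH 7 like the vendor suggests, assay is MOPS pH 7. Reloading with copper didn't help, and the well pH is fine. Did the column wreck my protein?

Probably not. My best bet is inhibition by the column buffer. Your fractions bring 100 mM phosphate into the well, whereas the load brought almost none of its own buffer. The DMP reaction is sensitive to buffer species and ionic strength, and in some AA9s phosphate slows reduction of the copper, a step that DMP oxidation depends on. That would fit both the normal pH and the failure of copper reloading.

To check, assay 2 µL of load in your usual mix, then with half the well made up of column buffer, alongside a fraction. Match the protein amounts as closely as you can and give each condition an enzyme-free blank. If phosphate brings the load down to the fraction's specific activity, you have your answer. If you have no load left, halve and quarter the fraction volume, and look for activity per mg to rise.

The fix is to exchange the pooled fractions into 20 to 50 mM MOPS at pH 7. A desalting column followed by concentration works well, as do three tenfold concentration and dilution cycles in a 3 or 10 kDa spin filter. Choose PES, since a cellulose-binding enzyme can stick to regenerated cellulose. This should also remove leftover copper from the reloading. Remeasure the protein afterward. Next time, run the column in 20 mM MOPS with 150 mM NaCl, and give the load the same final buffer and salt in the assay.

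Inhibition of the DMP reaction need not mean slower cellulose cleavage, because one reduction supports many cuts. Use the exchanged protein for digests too, though, since phosphate can make some AA9s inactivate sooner during peroxide-driven turnover.

If phosphate explains only part of the gap, check the concentration next. A280 on dilute fractions is easily inflated by a mismatched blank, so run nominally equal amounts of load and fraction on a gel. The other possibility is that the load read too high because it contained free copper or another oxidizing contaminant that SEC removed. A desalted sample of load will test for the copper. If a gap remains, compare both on PASC with ascorbate in the same MOPS buffer before writing off the prep.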